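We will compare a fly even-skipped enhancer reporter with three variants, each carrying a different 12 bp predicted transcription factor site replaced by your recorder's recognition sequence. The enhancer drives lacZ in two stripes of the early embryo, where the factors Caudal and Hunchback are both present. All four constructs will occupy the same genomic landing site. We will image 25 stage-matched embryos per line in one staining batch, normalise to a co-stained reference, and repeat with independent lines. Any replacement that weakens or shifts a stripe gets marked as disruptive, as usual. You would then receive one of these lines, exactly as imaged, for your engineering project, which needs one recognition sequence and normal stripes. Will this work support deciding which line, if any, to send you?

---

Replacing twelve bases both removes a sequence and introduces one, and the newcomer need not be silent. Caudal and Hunchback recognise short, AT-rich motifs, so the recognition sequence or its junctions could create a weak site for either. Cooperative binding could turn that into a visible change. A weakened stripe might then reflect added repression, while a normal stripe might conceal a lost activator site that happened to be compensated.

That would matter if we were assigning functions to the original sites. Here, though, we are choosing a line that will be handed over exactly as imaged. Any accidental site is present in both the tested embryos and the delivered flies, so its effect is already in our measurement. A disruptive replacement is unsuitable whatever the mechanism, and one with normal stripes meets the need.

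Could we overlook a real defect? If normalised intensity varies by about 20 percent between embryos, 25 per line gives a standard error near six percent on a difference. We would reliably detect changes of roughly 15 to 20 percent, and the repeat improves on that. If stripe position varies by one percent of egg length, the corresponding error is about 0.3 percent, less than a nuclear width. Anything escaping both rounds would probably be subtle.

The lines will not be perfectly identical elsewhere, either. A background mutation or a staining difference could mimic an effect, and three comparisons give chance slightly more room. However, the common landing site controls position effects, while stage matching, one staining batch and the co-stained reference limit technical variation. A quirk of one stock is unlikely to recur in an independent line, so the design already deals with this.

The work will support deciding which line, if any, to send, and we can be confident of that because it directly tests the property required in the very material being supplied. We should go ahead as planned.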